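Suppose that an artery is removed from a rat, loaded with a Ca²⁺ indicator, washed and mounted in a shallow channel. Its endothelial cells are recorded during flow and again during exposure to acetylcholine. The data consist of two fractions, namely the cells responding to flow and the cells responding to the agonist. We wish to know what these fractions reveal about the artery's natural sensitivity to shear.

Let V be the fraction of cells that are healthy and loaded. Flow apparently triggers endothelial acetylcholine release, activating a fraction S of these. Let K be the proportion of that response surviving euthanasia. In this simple model, the flow fraction is F ≈ VSK. Applied acetylcholine bypasses release, so its fraction is A ≈ V.

A contains no information about K. Moreover, F/A ≈ SK, so drug suppression and true insensitivity look identical. If K approaches zero in every group, real differences vanish too.

We must therefore keep K near one. It is near one after CO₂ or Euthatal, but can be near zero after Pentoject, despite washing, although both products contain pentobarbital. Hence, use approved CO₂ euthanasia by default. Since the evidence covers only one laboratory's rat carotids, record any barbiturate's exact formulation and estimate K ≈ F(product)/F(CO₂) in a few animals, repeating whenever the product changes.

Measure F at 2–2.5 dyn/cm² in fresh, agonist-free saline containing 5 mM glucose and 2 mM pyruvate. Measure A separately at 100 nM, and report both.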